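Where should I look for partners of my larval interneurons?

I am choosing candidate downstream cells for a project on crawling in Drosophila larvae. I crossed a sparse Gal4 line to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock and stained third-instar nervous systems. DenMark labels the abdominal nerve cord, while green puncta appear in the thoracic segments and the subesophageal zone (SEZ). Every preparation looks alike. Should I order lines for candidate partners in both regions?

Best answer: Before ordering, cross that same reporter stock to flies without Gal4. Stain those larvae alongside yours and image them with identical settings.

This reporter can give aberrant green SEZ staining with unrelated drivers, so you could end up seeking partners for terminals that do not exist. A sparse line and matching preparations cannot rule that out, since every larva inherits the reporter. The evidence is only qualitative and comes from one laboratory, so let your cross tell you whether it applies to your larvae.

Next, trace your cells separately with a membrane marker. In each region, accept only puncta that follow their branches in single optical sections and clearly exceed the range seen at that location without Gal4. Settle doubtful cases with tagged Bruchpilot-short and its own driverless control.

Keep the SEZ on your list, because nerve cord neurons really can terminate there, even amid background. Just withhold the claim of SEZ output for now. If the controls are blank there, this concern goes away.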